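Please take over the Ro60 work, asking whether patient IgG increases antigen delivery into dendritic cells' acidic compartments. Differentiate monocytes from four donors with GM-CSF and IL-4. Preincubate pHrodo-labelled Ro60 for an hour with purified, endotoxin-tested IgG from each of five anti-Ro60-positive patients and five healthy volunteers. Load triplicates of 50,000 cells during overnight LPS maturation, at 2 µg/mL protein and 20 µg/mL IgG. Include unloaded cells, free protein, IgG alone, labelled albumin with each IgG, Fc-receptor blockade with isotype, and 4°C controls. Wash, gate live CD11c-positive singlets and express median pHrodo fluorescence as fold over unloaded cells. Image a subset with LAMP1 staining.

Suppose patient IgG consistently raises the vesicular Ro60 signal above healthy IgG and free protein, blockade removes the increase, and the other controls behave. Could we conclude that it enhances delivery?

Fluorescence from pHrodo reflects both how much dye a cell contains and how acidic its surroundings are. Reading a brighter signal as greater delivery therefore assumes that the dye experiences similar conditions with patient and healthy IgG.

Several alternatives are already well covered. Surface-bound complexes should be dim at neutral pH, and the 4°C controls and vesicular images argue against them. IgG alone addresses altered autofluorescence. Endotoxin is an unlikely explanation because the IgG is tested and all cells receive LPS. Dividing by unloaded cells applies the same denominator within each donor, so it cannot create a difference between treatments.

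Could patient IgG merely make the vesicles more acidic? A general change would also brighten labelled albumin, and that control behaves. Complexes might steer their own cargo into more acidic vesicles, but that is itself part of delivery to acidic compartments.

Does it matter that dendritic cells contain their own Ro60? It can when the readout is T-cell activation, because unloaded cells may already present the protein, raising the baseline and hiding a response to added antigen. Here the readout is pHrodo, which is attached only to the added Ro60. The cells' own protein carries no dye, so unloaded cells remain a valid baseline.

The result will therefore support a claim about where added antigen accumulates, with blockade tying the increase to Fc receptors. It will not give an exact fold change in molecules, since brightness also depends on pH, or show that Ro60 is presented to T cells. The question requires neither. I would go ahead as planned and, given those results, conclude that patient IgG enhances Fc-receptor-dependent delivery of Ro60 into these cells' acidic compartments.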